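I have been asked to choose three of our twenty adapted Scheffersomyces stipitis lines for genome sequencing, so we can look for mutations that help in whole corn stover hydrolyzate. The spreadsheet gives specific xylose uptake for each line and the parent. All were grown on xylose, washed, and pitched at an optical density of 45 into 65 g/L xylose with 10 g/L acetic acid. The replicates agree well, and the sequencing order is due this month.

Before I take the top three, I need to ask what they are best at. These cells arrived with xylose metabolism already induced. In whole hydrolyzate they will eat glucose first, then have to switch under acid stress. A line whose mutations improve that switch could sit below the parent in this spreadsheet, and I would never sequence it.

So the order waits for another assay. I will grow every line and the parent in two defined media differing only in sugar, 50 g/L glucose or xylose. I will harvest at a matched stage while sugar remains, wash without sugar, and pitch as before, adding acid-free controls.

Uptake is xylose consumed per liter divided by elapsed time and mean biomass concentration. My common interval must start at pitching, so lag counts, and end before any flask runs out.

Then I will rank against the parent separately for each preculture. Evidence for reversals is slim, so I will test the strain × preculture interaction. If the lists disagree, the glucose-grown leaders get priority for sequencing, once confirmed in hydrolyzate.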